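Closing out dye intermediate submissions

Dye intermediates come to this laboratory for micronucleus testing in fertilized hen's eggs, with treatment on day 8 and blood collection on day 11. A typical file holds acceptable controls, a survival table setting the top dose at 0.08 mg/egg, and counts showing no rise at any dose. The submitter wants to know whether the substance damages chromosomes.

1. Withhold a negative verdict whenever strong toxicity appears under 1 mg/egg, because lethality can precede micronucleus induction.
2. Redo range-finding on day 9, exceeding ten times the former limit (here, 0.8 mg/egg) if soluble. Tolerance can rise severalfold, but evidence is sparse, so measure it.
3. Test at least three doses, with both controls, up to the new maximum giving 40% viability or better. The higher dose is what exposes missed genotoxins.
4. Apply once and still bleed on day 11. Repeated dosing is not known to improve detection.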